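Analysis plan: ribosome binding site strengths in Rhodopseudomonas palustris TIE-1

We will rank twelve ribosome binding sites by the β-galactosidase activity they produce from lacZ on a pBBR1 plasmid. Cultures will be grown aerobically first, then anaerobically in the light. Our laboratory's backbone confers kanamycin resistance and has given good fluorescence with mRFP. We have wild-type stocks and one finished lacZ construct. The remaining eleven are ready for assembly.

Assembly will wait until we have chosen the marker using the lacZ construct itself. In the related strain CGA009, kanamycin can maintain pBBR1-mRFP well yet leave less than one plasmid per chromosome when the cargo is lacZ. Such cultures still grow and give signal, so our ranking could partly reflect plasmid loss. Gentamicin at 300 µg/mL is the default for CGA009. That advice rests on limited replication in one strain, so we will compare both markers in TIE-1.

1. We will expose wild type to each drug under assay conditions and record the time to growth arrest. We will then plate without antibiotic and allow ten days for survivors. Fast, irreversible arrest is preferred.
2. We will insulate lacZ with a terminator or reverse the marker cassette, because read-through can dominate the signal.
3. We will pilot both marker versions with the final origin and cargo.
4. We will extract total DNA at mid-exponential phase and run qPCR for the marker and a single-copy chromosomal gene such as dxs, using standard curves with 90–110% efficiency. Copy number equals marker copies divided by dxs copies. This is the decisive check, and a ratio below one fails regardless of enzyme activity.
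5. We will compare independent transformants and revived stocks. Any fluorescent versions will also undergo flow cytometry to count dark cells.
6. We will repeat the checks phototrophically, since copy number can shift greatly. Expression will be read by enzyme assay or RT-qPCR, because common fluorescent proteins need oxygen.

If maintenance is poor, we will change the marker before raising the dose, which can slow growth without helping. Integration is the fallback, with segregation checked in each growth mode. Kanamycin remains acceptable if it passes.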